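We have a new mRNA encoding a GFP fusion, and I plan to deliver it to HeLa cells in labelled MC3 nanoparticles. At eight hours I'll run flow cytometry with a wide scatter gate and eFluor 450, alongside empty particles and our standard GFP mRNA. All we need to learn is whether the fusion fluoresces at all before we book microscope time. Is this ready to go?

Whenever delivery can harm cells, I ask whether some of the casualties will be scored as healthy failures. That may well happen here. These particles can leave cells with reduced forward scatter, ample cargo and almost no expression, and eFluor 450 can pass about half of them, unlike propidium iodide with Annexin V.

To mislead you, though, those cells must enter a percentage you rely on, or be offered as evidence of slow expression or failed escape. Your question needs neither. Extra dark cells cannot erase the fluorescence of the healthy ones, and your standard mRNA will show whether delivery worked.

Run it as written. Set the GFP threshold on the empty-particle sample, confirm that the standard is positive, and look for a clear fusion signal above that threshold.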